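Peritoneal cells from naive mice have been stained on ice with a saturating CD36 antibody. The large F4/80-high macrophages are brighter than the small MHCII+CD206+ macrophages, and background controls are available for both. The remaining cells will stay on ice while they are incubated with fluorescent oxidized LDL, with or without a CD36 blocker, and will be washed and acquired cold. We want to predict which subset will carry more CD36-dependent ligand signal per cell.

A surface stain predicts an assay when both encounter the same receptor pool. That can fail for fatty acid uptake at 37 °C, where MHCII-high macrophages gain surface CD36 within 20 minutes and cold staining can give the wrong order. Here the ligand incubation is also on ice, so membrane traffic is essentially stopped and the ordinary comparison applies.

1. Let S be a subset's number of accessible surface CD36 molecules per cell. With saturating antibody, its measured intensity is F = B + aS, where B is background and a is the signal per receptor.

2. Subtract each subset's own background, since large cells are often more autofluorescent. This leaves F − B = aS.

3. The antibody and instrument settings are shared, so a cancels between subsets. Calling residents 1 and MHCII+CD206+ cells 2 gives S₁/S₂ = (F₁ − B₁)/(F₂ − B₂).

4. Because the cells remain cold, the ligand meets those same S receptors. Any CD36 inside the cell is out of reach of both antibody and ligand.

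5. The ligand signal is therefore L = N + bθS. Here N covers background and binding to other sites, b is the signal per occupied receptor, and θ is the fraction occupied.

6. Effective blockade removes the last term, so the CD36-dependent signal is D = L(unblocked) − L(blocked) = bθS.

7. Both subsets share a tube and hence a ligand concentration. Assuming similar affinity, b and θ cancel, giving D₁/D₂ ≈ (F₁ − B₁)/(F₂ − B₂). The ratio is approximate because one particle can engage several receptors.

Calculate this ratio within each mouse from the stain already in hand. If residents remain brighter after background subtraction, predict that they will carry more CD36-dependent signal, and run the binding assay as planned.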